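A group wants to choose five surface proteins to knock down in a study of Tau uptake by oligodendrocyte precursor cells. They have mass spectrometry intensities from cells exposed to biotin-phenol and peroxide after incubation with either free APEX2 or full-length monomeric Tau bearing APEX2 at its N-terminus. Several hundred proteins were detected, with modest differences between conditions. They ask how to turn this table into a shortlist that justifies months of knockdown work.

Each intensity arises because APEX2 generates short-lived radicals that biotinylate nearby proteins. Some enzyme is held in place by Tau, and some lingers nonspecifically. At matched enzyme activity, a simple model for protein i is:

Fusion intensity = b(i) + B × p(i)

Here b(i) is background, B is the amount of fusion bound through Tau, and p(i) describes the protein's proximity and ease of labeling. Free enzyme estimates b(i), so:

Enrichment = 1 + B × p(i) / b(i)

Ranking by enrichment is informative only if B is appreciably above zero. Otherwise every expected ratio is one, and the top five proteins are noise.

This construct may well have B near zero. APEX2 on Tau's N-terminus can prevent cell binding although the heparan sulfate-binding repeats remain, apparently by shielding an N-terminal contact region. That mechanism is inferred, and the effect is established in only one cell line, so B must be measured before targets are chosen.

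1. Prepare Tau with C-terminal APEX2 alongside the existing fusion and free enzyme.
2. Apply equimolar series spanning 200 nM to a convenient cell line for 30 minutes at 4 °C in serum-free medium. Wash cold.
3. Blot retained protein with the inputs, and estimate B at every dose as fusion signal minus free enzyme signal.
4. Keep the orientation for which B grows with dose, most likely the C-terminal one. If neither qualifies, check untagged Tau.
5. If only the original fusion stays flat, set the current table aside. Repeat labeling on the precursor cells with the working fusion, and rank surface proteins by reproducible enrichment over free enzyme.
6. Because proximity does not prove binding, test the leaders by co-immunoprecipitation with enzyme-free Tau and by binding to purified ectodomains.

The best-supported five then go forward to knockdown and uptake assays.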